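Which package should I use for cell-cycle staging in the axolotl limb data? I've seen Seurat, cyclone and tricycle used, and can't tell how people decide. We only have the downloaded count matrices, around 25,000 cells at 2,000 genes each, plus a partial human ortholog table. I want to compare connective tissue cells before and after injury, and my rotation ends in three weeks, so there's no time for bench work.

Use Seurat's CellCycleScoring. It averages over gene sets, so it tolerates missing orthologs, and your depth is adequate. People mostly choose by species and the output they need. Tricycle is better for a continuous position around the cycle, but needs good overlap with its mammalian reference. Cyclone relies on trained human or mouse gene pairs and is slow, so I would skip it.

Map cc.genes.updated.2019 through your ortholog table and count the expressed genes remaining. Roughly 20 or more each for S and G2/M is workable. If you fall short, search the axolotl annotation by hand, starting with PCNA, the MCMs, TOP2A and CDK1. Score all connective tissue cells together on log-normalized, unintegrated counts, because scores depend on which cells are included. Check that cells called cycling express those markers, and raise the default zero cutoff if they don't.

Check the G1 calls too, since they only mean that neither score was positive. Even correctly mapped, these human tumor markers may miss S-phase cells in axolotl. If many G1 cells cluster with cycling cells and express PCNA and the MCMs, mark them unresolved and see whether counting them as cycling changes your conclusion.

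Then compare the fraction called S or G2/M per biological sample, using propeller if you have replicates and reporting it descriptively otherwise. Check that depth is similar across time points, and label G1 as presumed G1/G0, since Seurat cannot separate them and many uninjured cells will be quiescent. This should take a few days, leaving time for tricycle as a cross-check.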